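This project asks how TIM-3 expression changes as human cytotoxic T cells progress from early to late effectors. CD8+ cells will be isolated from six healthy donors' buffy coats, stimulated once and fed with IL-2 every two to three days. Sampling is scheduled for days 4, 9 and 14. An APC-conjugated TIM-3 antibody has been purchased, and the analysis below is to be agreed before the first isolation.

Two endpoints will be assessed at every harvest: TIM-3 on the membrane and TIM-3 in the whole cell. The first cannot substitute for the second, because a large internal pool in late effectors can let surface levels decline even as total expression grows.

Duplicate wells will undergo saturating surface staining, fixation, permeabilization and serum blocking. One will then be incubated in buffer and the other in the same APC conjugate. Median fluorescence in viable CD8+ cells, less that of an identically processed fluorescence-minus-one control, will give S and T respectively. TIM-3 knockdown cells will be used to choose a second-stain concentration with little nonspecific binding.

Both values will be divided by the same donor's day 4 values and plotted together. Statements about overall expression will rest on T. Decreasing S/T will be taken to suggest redistribution inward, but it will not be quoted as a percentage on the surface, since fixation alters binding.

Evidence for this pattern is limited, and the paired stain requires validation. Lysates from each harvest will therefore be immunoblotted, and the blots will replace T if permeabilized staining fails.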